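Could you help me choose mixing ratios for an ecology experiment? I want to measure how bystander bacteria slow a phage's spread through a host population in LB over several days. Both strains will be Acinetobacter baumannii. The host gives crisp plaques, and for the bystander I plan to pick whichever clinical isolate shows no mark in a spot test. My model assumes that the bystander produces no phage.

Picking a non-host by spot test is customary, but it misses hosts in A. baumannii, where several phages multiply in broth on clinical isolates whose lawns look untouched. Such a bystander would produce phage that your model credits to the host, at any mixing ratio.

Screen several candidates first, since many will prove negative. For each, prepare triplicate tubes of 6 ml LB, 60 µl of overnight culture and 10^4 plaque-forming units (PFU)/ml. Add tubes containing just phage, just the candidate, and phage with your host. Keep them at 37°C and 180 rpm for three days, passing 1:100 into new medium daily. Plate the final filtrates on your host.

No more than about 1 PFU/ml survives by carryover. Reject candidates that consistently far exceed this and the phage-only tube, even if they grow normally, since replication and growth suppression are separate properties. If a candidate alone yields plaques, use PCR to identify those from the test tubes.

Choose a bystander with which the phage vanishes while the host control amplifies, and then set your ratios.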